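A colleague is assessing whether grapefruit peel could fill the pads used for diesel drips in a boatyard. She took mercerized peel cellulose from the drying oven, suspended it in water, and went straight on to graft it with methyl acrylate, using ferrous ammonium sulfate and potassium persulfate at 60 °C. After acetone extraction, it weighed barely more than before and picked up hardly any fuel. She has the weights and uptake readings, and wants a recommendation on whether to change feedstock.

Rejecting the peel now would blame the feedstock for what may be a preparation fault. Lightly grafted cellulose can hold almost no diesel, whereas fiber that has nearly doubled in mass can hold a few grams per gram. Hers had no time to reswell. Drying probably closes the pores and hides the grafting sites, even after mercerization.

She should stir 0.5 g slowly in 100 mL of water for 24 hours at room temperature. In that same water, under a condenser in a fume hood, she should add equimolar iron salt and persulfate at 40 °C, trying a few millimolar each. After 10–15 minutes, she can slowly add distilled monomer to 0.24 mol/L and hold at 55–65 °C for two hours. Nitrogen should be unnecessary.

After washing, 72 hours of Soxhlet extraction with acetone, and drying, percent grafting is 100 × mass gained / starting dry mass. The evidence for soaking is narrow, so she should run soaked and unsoaked portions in replicate. The feedstock decision should wait for diesel readings on well-grafted material, ideally near 90%.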